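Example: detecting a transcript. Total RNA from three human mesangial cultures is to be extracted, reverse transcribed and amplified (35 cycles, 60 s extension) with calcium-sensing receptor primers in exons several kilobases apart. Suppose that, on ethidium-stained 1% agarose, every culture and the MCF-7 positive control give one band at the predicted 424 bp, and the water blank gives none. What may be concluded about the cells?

Reverse transcription copies RNA into cDNA, and PCR then amplifies whatever lies between the two primers. Because splicing removes introns, exons that are far apart in the gene lie close together in the mature message, so the size of the product reveals which template was copied.

Total RNA often carries some genomic DNA, which 35 cycles could readily detect. To mislead us, however, it would have to yield a 424 bp product. Here the genomic product would be several kilobases long, would amplify poorly with a 60 s extension, and would run far above the observed band if it formed at all. Carried-over DNA therefore does not explain the result. The clean water blank argues against contaminated reagents, and the matching MCF-7 band supports the product's identity.

All three mesangial cultures may be concluded to express spliced calcium-sensing receptor mRNA. As an endpoint assay, this establishes that the transcript is present, without measuring its abundance or the amount of receptor protein.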